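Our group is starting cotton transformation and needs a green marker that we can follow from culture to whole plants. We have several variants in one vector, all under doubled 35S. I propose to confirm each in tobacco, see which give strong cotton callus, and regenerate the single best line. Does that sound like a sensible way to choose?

Picking the brightest callus is the natural first move, but it cannot tell you which marker will last. G3GFP, sfGFP and Clover all perform well in tobacco and callus. By four months, G3GFP gives pale somatic embryos and the other two give bright ones, so the promoter is still capable of strong expression. This is established in YZ1 with pK7WG2.0. If your cultivar differs, watch several lines through differentiation before depending on any marker.

Begin with sfGFP or Clover, which remain visible in plants and their progeny, especially in young tissue. Also abandon the single-line plan, since silencing in particular lines may contribute to fading.

To qualify another variant, compare about ten independent fluorescent lines with ten sfGFP lines in the same vector. Measure callus and stage-matched four-month embryos at constant, unsaturated settings, removing empty-vector background. Discard the variant if it loses ground against sfGFP in nearly every line, but save the bright lines if only some decline.

For your first plants, regenerate several independent sfGFP lines.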